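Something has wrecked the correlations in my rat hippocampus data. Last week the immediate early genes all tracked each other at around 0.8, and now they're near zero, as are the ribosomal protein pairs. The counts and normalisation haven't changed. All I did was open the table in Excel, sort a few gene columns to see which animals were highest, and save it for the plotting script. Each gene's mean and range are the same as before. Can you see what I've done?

You almost certainly sorted individual columns without the rest of the table. Each gene keeps its values, so its mean and range are unchanged, but those values now belong to the wrong animals, which destroys the correlations.

1. Keep the damaged file under another name and regenerate the table from your counts with the normalisation script, or restore last week's version. Sorting by animal ID won't repair it, because the link between IDs and values has been lost.
2. Confirm by comparing a few animals between the two files. Affected genes will have the same values in a different order. Since the ribosomal pairs have gone too, more columns may have moved than you intended, so replace the whole table.
3. Rerun the correlations, which should return to about 0.8, and redo anything else made from the saved file.

If the values still match animal by animal, whole rows moved together. In that case, check whether your script combines tables by row position, and make it join on animal ID.

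In future, browse a copy and choose "Expand the selection" when sorting. Keeping the script's input out of Excel also stops gene names such as Sept7 and March1 from turning into dates.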